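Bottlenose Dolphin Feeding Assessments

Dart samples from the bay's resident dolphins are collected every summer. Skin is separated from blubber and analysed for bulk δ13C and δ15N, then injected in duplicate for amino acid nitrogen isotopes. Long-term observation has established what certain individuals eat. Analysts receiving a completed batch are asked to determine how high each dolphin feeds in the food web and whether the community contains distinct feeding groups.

1. Remove small chromatographic peaks, placing the cutoff where duplicate injections begin to disagree. Their noise would carry into every later result.

2. Use proline and phenylalanine as the candidate pair: TP = 1 + (Pro − Phe − 3.1)/4.5. The conventional glutamic acid equation tends to underestimate cetaceans because its gap grows less per level than assumed. Pooling amino acids or adding a second enrichment factor does not cure this.

3. Validate on skin from known-diet dolphins before going further. This is the most important step. Weight each prey's TP by its dietary share, sum, and add one. If the estimates are far from that target, do not use them. The formula is credible for Norwegian killer whale skin, but evidence comes from a few wild populations, laboratories disagree, and species can come out in the wrong order.

4. Apply one enrichment factor to the whole batch, since choosing it by suspected diet builds in the answer. Repeat with 5.5 replacing 4.5 only to gauge sensitivity, as that value was fitted retrospectively to fish-eaters.

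5. Attach SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, with sPro and sPhe as the analytical standard deviations. Expect around 1.5 levels near TP 4. Restrict comparisons to a single population and tissue, where animals share much of this error.

6. Regress summed phenylalanine and lysine on bulk δ13C and δ15N, because phenylalanine may rise with diet as well as location. Tight relationships point to baseline differences. Loose ones in co-occurring dolphins point toward trophic enrichment.

7. Look for feeding groups by clustering, since TP can miss small contrasts and threonine is an unreliable substitute in skin. Use Euclidean distance and complete linkage on untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values. Identify clusters from known-diet members, expecting some misplacement.

8. Report TP as an estimate with its sampling date, because summer skin may not reflect winter feeding.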